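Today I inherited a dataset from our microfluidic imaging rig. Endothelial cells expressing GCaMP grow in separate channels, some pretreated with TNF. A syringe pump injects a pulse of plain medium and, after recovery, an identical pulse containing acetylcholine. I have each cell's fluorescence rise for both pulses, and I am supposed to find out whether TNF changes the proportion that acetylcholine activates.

A pulse also delivers shear. If TNF makes cells react to that, my blank contains real signals, and a threshold built on it will hide acetylcholine responders. I will first fix a boundary, C, above the pooled blank noise of untreated channels and below unmistakable responses. Each channel's threshold will be its own blank mean + 3 SD or C, whichever is smaller. I will score acetylcholine against that threshold, and separately count blank responses exceeding C, because those shear-sensitive cells could also inflate my acetylcholine tally.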